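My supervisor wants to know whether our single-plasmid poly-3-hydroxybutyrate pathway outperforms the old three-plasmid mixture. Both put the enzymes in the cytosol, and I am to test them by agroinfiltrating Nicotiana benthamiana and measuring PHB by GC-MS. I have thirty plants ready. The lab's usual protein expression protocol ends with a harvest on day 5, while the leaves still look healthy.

I should not borrow that harvest date. Cytosolic PHB collects so slowly that both designs could read zero on day 5, even with strong expression. Instead, I will use that day to re-infiltrate the same marked patches, including pathway-free controls, with identical mixtures from fresh cultures. I will harvest on day 13 and record any damage then. Before comparing designs, I will check that the old mixture exceeds the controls and the quantification limit. This timing is not a proven optimum, but I would shorten it only after a pilot showed measurable polymer earlier.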